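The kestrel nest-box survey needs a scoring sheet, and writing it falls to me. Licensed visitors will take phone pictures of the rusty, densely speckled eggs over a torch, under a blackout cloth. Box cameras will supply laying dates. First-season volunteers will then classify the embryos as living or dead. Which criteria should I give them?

Daylight would be the obvious nuisance, but the cloth deals with that. The obstacle I can't remove is a coloured layer between the observer and the evidence. Such layers tend to erase the smallest features first, and an inexperienced reader takes the blank for a negative. Kestrel pigment will probably do this to vessels, so borrowing the hen-egg rule could fill our records with deaths that never occurred.

For spotted ibis eggs, the strongest photographic cue is the air cell's border at the blunt end. Sharp points to life, and blurred to death or infertility. I can only suspect that kestrels are similar, and I shouldn't borrow the ibis timetable.

I'll draft the sheet around that border, allow "unreadable", and state that unseen vessels don't establish death. Pictures of eggs that later hatch should tell me from what age it works. Before trusting any classifications, I'll give volunteers a separate, blinded set of known status, and check their agreement and how often each recognises the living and the dead.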